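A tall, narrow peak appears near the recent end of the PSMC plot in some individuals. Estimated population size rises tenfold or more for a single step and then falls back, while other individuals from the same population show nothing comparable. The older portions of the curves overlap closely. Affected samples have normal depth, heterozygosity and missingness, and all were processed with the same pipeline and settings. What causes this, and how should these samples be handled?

This is most likely a known fitting artefact caused by PSMC's time interval settings. The usual pattern, -p "4+25*2+4+6", forces the first four intervals to share one population size. If size changed within that window, the model can compensate with an extreme value in the next step. Small differences between genomes decide whether this happens, so only some individuals show it.

Keep the samples and run every individual with that pattern and both split versions, "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". The existing psmcfa files can be reused. A peak that disappears under any pattern while the older curve stays put is probably an artefact. Splitting can also create a peak in a previously clean curve, so choose for each individual the pattern that minimises extreme single-step spikes. Report the rule and each choice, and show the alternatives. The smoothest curve isn't necessarily correct, so confirm any recent differences between individuals under a shared pattern.

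If the peak survives all three, run 100 bootstraps and check that the interval contains at least ten or so inferred recombination events. Unstable estimates or too few events mean the data cannot resolve that step. Either way, exclude a persistent lone spike from interpretation and use the older, concordant portion. Where recent history is the main question, SMC++ with multiple individuals gives better resolution without phasing.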